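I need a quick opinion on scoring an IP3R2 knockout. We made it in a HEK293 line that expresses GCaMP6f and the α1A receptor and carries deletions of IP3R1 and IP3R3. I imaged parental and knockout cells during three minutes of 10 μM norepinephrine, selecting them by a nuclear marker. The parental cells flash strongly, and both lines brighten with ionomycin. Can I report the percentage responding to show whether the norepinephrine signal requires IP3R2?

A cell lacking IP3R2 can still release calcium through IP3 if another receptor subtype remains. That probably explains why knockout astrocytes in ventral tegmental area slices can retain a low, prolonged response, making amplitude and shape more informative than counts. Even wild-type findings in that tissue differ among labs, so anyone using it has to check locally.

Your parental line already lacks IP3R1 and IP3R3. Removing IP3R2 leaves no subtype to take over, so the ordinary percentage is the right readout.

For each cell, calculate (F − F0)/F0 from the frames before addition. Score it as positive if it rises more than four standard deviations above its baseline mean during norepinephrine. Divide positives by all selected cells, and compare the lines across independent cultures, showing a few representative traces as usual.

Your parental response establishes that the stimulus works, and ionomycin shows that the indicator works in both lines. If the knockout percentage falls to background, you can read that as a requirement for IP3R2 in this line.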